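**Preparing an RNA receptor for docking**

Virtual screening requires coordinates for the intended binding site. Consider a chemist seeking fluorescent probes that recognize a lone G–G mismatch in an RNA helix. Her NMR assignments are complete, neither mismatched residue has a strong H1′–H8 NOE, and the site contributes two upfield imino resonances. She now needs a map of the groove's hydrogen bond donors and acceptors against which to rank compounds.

The map depends chiefly on which base edges face the groove. Assigning both guanines as anti may present the wrong edges, because exchange between syn–anti and anti–syn can broaden away the intense NOE expected of a syn base. Two imino resonances need not mean two bonds, since an exposed imino can persist in cold, acidic solution.

Begin instead with an exchanging Hoogsteen pair. Connect the anti base's imino and amino groups to its syn partner's O6 and N7, respectively, and leave the syn imino available to solvent or ligand.

Test this before docking, as trapping has been examined in few duplexes. Substitute N1-methylguanosine for one guanine to hold it syn. Look for a C8 shift about 4 ppm downfield of helical anti values and an H1′–H8 NOE nearly as strong as cytosine H5–H6. Trust the analogue only if the syn imino disappears with little change elsewhere.

Then prepare two unmethylated receptors, one per orientation, omitting distances from broadened peaks. Dock against both, because averaged coordinates represent neither binding surface.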